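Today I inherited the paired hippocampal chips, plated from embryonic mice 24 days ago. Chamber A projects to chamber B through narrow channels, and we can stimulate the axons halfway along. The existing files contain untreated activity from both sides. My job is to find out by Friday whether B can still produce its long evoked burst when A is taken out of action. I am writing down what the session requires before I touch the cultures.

A rushed experiment could wrongly conclude that B needs A in order to burst. If I put tetrodotoxin in A, I might lose nine responses in ten merely because the drug reached the axons I was stimulating. I cannot trust calculated counterflow to prevent that, and B could keep firing spontaneously as though nothing were wrong. Tetrodotoxin would serve only if spontaneous activity were my question.

So I will silence A at its synapses, using CPP for NMDA receptors and CNQX for AMPA/kainate receptors. If a little enters the channels, the axons will still carry spikes.

First I need today's baseline, both at rest and during 200 biphasic pulses (±800 mV, 260 µs per phase, one every 3 seconds). Then A gets 50 µM of each antagonist. B's medium must stand about 2 mm above A's, which by density × gravity × height difference supplies roughly 20 Pa. I will measure the levels, because volumes mislead when wells differ in shape. I will also run a sham exchange and drop the 20 minutes following each manipulation.

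Next I repeat the train and tally each electrode's spikes 10–300 ms after every pulse. I expect A to stop responding and B to carry on. If B weakens, I must check for antagonist leakage before offering a biological explanation. I will also examine A for leftover firing, since intrinsic and antidromic spikes need no synapses, and other transmitters could sustain activity.

B may peak a little sooner, and its large spontaneous bursts may come more often with slightly less strength. Pooling could conceal that, so I will separate large bursts from small ones. Any monosynaptic claim would need early, time-locked spikes that disappear when I block B's receptors.

The evidence is thin, and tetrodotoxin seepage is inferred, so I will try one chip against its baseline before committing the rest.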